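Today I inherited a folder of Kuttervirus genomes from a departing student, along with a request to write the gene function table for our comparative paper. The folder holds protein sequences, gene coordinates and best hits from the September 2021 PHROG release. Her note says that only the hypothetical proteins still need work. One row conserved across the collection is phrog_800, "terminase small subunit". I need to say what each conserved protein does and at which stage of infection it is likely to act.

I am tempted to work only on the hypothetical proteins, but that would leave every wrong name untouched. A good E-value tells me that a protein resembles its family. If the family was misnamed, all these genomes will repeat the mistake, and their agreement will mean nothing.

First I will confirm membership by building HHblits profiles against UniRef30 and comparing them with PHROG, accepting probability of at least 80% and E-value at most 1e-4.

Then I will count the normally single roles in each genome. This is where phrog_800 should stand out, because Kuttervirus has its usual small and large terminase genes side by side elsewhere. The copy beside the large subunit has the better claim.

The step I must not trim is searching all the profiles against pdb70, named proteins included. I will consider hits above 80% probability with E-values below 1e-3, and read the alignments, since one small shared domain cannot justify a whole function. For phrog_800 I expect deoxynucleoside kinase structures.

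After that I will read the neighbors. Thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase just downstream would put a kinase in a sensible pathway.

If structure and context agree, I will enter "putative deoxynucleoside kinase" regardless of the family score, with columns for the original label, release and evidence. That changes the stage as well, from late DNA packaging to precursor supply before and during replication. Where the evidence conflicts or says nothing, I will enter "uncertain". Labels that fit will stay.

Finally, I will verify that the gene arrangement recurs across the genomes and that each still has a small terminase subunit. The legend must say that the kinase's activity, substrate and timing are inferred from computation on close relatives. This one family tells me nothing about the database's overall error rate.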